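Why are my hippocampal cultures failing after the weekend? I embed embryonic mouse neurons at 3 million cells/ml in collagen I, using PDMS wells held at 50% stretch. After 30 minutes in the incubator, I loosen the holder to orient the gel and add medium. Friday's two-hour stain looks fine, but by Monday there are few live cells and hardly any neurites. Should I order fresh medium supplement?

Suspect the moment you loosen the holder first. Releasing after collagen sets can cause this delayed death even in rounded neurons, probably through mechanical stress, although the mechanism is unproven. A two-hour stain misses it.

Recast, hold for about five minutes at room temperature until short fibrils appear, and release while the mixture is partly liquid. Then set it for 30 minutes at 37 °C. With that timing, even 50% stretch allows survival and alignment. Include unstretched gels in the same medium and stain on day 3. Investigate the supplement if those also fail.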